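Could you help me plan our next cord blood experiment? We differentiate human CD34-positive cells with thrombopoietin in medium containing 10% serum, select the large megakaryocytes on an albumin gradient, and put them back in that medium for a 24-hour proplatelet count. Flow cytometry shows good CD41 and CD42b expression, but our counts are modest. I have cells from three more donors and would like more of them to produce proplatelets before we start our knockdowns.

Reusing the growth medium is customary, but its serum may be holding your counts down. Mouse megakaryocytes matured in serum form proplatelets more often when moved to serum-free medium directly after enrichment. The likely explanation is arrest in G1, the phase in which nearly all extension occurs. Mouse marrow cells respond even without the hirudin they normally need.

That evidence is from one lab, other labs' results are mixed, and a human benefit is unestablished. I would use your three donors to test it.

1. Keep your human maturation schedule, including serum, because premature arrest could reduce polyploidization. The mouse schedule of three to four days does not transfer to cord blood.
2. Enrich each donor's cells separately, wash them gently without serum and divide them in two.
3. Without delay, place one portion in warm, serum-free base medium and the other in complete medium. This is the comparison that matters. Mouse work uses DMEM, but use the same base in both arms and match thrombopoietin, whose role here remains unclear.
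4. Set aside additional serum-free wells with and without thrombopoietin and hirudin.
5. Image each hour through 24 hours, then compute 100 × proplatelet-bearing megakaryocytes / all megakaryocytes for each donor.
6. Make sure the processes are beaded and contain abundant tubulin. Track viability and absolute counts so that dying round cells cannot create a false gain.
7. Stain sister wells for increased cyclin D1 at three hours and more frequent pericentrin-positive centrosome clusters at four. These are the signs in mice, where Ki67 can rise despite apparent arrest.

Adopt the change only if the gain holds across donors. If your cells need serum, pilot CDK4/6 inhibition with 50 nM palbociclib against vehicle instead, remembering that this dose also comes from mouse cells.

For the knockdowns, preserve a serum arm, since starvation can mask stimulatory effects and makes tips smaller and more numerous. Platelet function would need separate testing.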